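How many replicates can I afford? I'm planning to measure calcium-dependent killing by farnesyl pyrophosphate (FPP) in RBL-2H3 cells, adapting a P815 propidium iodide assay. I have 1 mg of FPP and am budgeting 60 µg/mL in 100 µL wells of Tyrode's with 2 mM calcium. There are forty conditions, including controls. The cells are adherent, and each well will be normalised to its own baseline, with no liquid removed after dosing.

Best answer: People will warn you about washing away dead adherent cells, but you remove no liquid, so that is covered. Your arithmetic, however, rests on a dose chosen for a mixture in which one essential ingredient can precipitate another. In such mixtures, some of what you pay for may never act.

At 6 µg per well you have about 160 wells, or four replicates with almost nothing spare. Yet FPP can precipitate in calcium buffers, so you may be giving up repeats needlessly. P815 cells require about 30–60 µg/mL in Tyrode's, but only 9–12 when exposed in saline before calcium is added. Precipitation is the probable explanation, and a similar saving in your line is only a suspicion until you test it.

Before fixing the replicate count, pilot FPP first and calcium last. Wash twice in calcium-free PBS, cover with 80 µL of 0.9% NaCl plus dye, and check that the cells stay attached. Add 20 µL of 5× FPP for final doses of 6, 9, 12, 18, 30 and 60 µg/mL. After ten minutes, add CaCl₂ to 2 mM and read for an hour. Include the reverse order in saline, and each addition alone. If 15 µg/mL proves reliable, you can afford about sixteen replicates on paper, or perhaps twelve after the pilot and pipetting losses, scheduled so that every well gets the same ten minutes before calcium.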